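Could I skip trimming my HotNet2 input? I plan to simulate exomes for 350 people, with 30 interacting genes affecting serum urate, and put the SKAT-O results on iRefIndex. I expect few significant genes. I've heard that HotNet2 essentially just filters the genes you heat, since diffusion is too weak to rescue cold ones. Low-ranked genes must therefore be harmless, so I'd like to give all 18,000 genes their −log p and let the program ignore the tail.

Your low-ranked genes would not be cold. Among 18,000 well-calibrated null tests, the hundredth smallest p-value is around 0.006, giving a base-10 heat above 2, while the twentieth gets about 3. You would be heating a great deal of noise.

The filtering you heard about occurs when unlisted genes are set to zero. Weak diffusion is the probable explanation, but the zeroing could itself produce that behavior, and your shortcut removes it. On either account, genes that you heat directly can be reported. In simulations like yours, heating even the top 50 or 100 leaves fewer than half of the reported genes causal.

I would proceed as follows.

1. Calculate false discovery rates (FDRs) from the SKAT-O p-values and select genes below 0.5. Tightening this to 0.05 drags sensitivity toward that of single-gene testing, if the program runs at all.
2. If fewer than 20 qualify, as is usual, take the 20 smallest p-values. HotNet2 needs at least that many genes.
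3. Assign those genes −log p, and explicitly assign zero to every other gene.
4. Fix a rule for the edge threshold, δ, run HotNet2, and score the output against your planted genes.
5. If you want a longer list, run the top 20, 50 and 100 under that rule. Repeat several times with the top 20 untouched and the remaining scores moved to random genes of similar network degree. Extend the list only if the original genes are reported clearly more often than their substitutes.

At the best δ, which takes knowledge of the causal genes to find, precision runs from about half with a couple of hundred people to about 90% with four times as many. With 30 causal genes, expect a cleaner list than SKAT-O's top ranks, without better sensitivity. Keep the trimming step in your pipeline.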